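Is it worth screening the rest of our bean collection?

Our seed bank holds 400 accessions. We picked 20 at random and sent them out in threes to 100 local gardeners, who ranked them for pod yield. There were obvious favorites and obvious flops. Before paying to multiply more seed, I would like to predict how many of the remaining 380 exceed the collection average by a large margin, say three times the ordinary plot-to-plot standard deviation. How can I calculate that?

Your answer depends heavily on the genetic standard deviation (SD), which these rankings may underestimate. For a normal trait with genetic SD s, in residual SD units, the expected count is 380 × [1 − Φ(3/s)], where Φ is the standard normal cumulative distribution. That is about 25 accessions if s is two, but about 60 if it is three.

Your favorites and flops are the difficulty. With hardly any contrary rankings, nothing pins down how far out they lie. Their variances become immense, and the usual weighting leaves you measuring mostly the middling accessions. You have 15 gardens per accession. Roughly 30 generally serve for s below two, and beyond that even 100 may fall short.

Start by fitting a Thurstonian model to get accession means m, assuming normal errors of variance one and anchoring a reference at zero. Invert its observed information matrix. From those covariances, derive one quasi-variance q per accession by making Σ[log(qi + qj) − log Var(mi − mj)]², summed over all pairs, as small as possible.

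Next, draw q against m. A shallow bowl is fine, but very steep sides suggest s will be too small. Note any accession that won everywhere or lost everywhere, because its mean has no finite estimate whatever the software prints. Don't remove it, as you would be throwing away the variation you want to count.

Then fit m = intercept + random accession effect + error using REML and weights 1/q. The square root of the accession variance is s.

Finally, simulate your gardens with true values at and well above s, turn the yields into ranks, and repeat everything, noting bias and failed fits. This matters because the replication advice comes from a narrow range of simulated designs and includes no universal adjustment.

Use the count only if those larger spreads are recovered, and treat it as rough with just 20 accessions sampled. Otherwise, share the order and recruit more gardeners before writing off the collection.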